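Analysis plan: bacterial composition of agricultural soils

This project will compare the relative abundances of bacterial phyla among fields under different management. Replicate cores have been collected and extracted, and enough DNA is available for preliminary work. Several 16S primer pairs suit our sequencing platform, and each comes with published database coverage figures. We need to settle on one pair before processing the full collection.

The choice will rest chiefly on measured agreement with qPCR. Published coverage cannot establish whether a phylum will be overcounted or undercounted. Its read share is its starting share multiplied by its amplification relative to the community average, so a predicted gap can appear as a surplus.

1. We will rescore all candidates against a current database, using total mismatch counts alongside PrimerProspector's weighted scores. Low coverage will flag a group for testing without disqualifying the pair.

2. Every candidate will be used to sequence the same replicated extracts under final production conditions, since primer effects can exceed differences between soils.

3. Those very extracts will undergo qPCR for dominant groups, flagged groups and total bacteria, the last with two assays. We will use plasmid standard curves and inspect efficiencies and melting curves. A group's qPCR share will be its copies divided by total bacterial copies.

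4. For each pair, we will calculate read share divided by qPCR share for every group, plus the rank correlation across groups. Ratios above and below one will receive equal scrutiny against replicate variation, because a surplus in one group lowers all remaining shares. We will also record which scoring method better anticipated the reads. Plain counts may do so.

5. Reads from each amplicon length peak will be classified before we fix any size selection. Many Alphaproteobacteria yield shorter products across V3, and a narrow window could discard them.

6. We will adopt the pair that best combines qPCR agreement, richness at equal depth, reproducibility and few organelle reads. Because qPCR carries primer biases too, important conflicts will be checked by shotgun sequencing or a mock community.

The evidence for reversed predictions is narrow and establishes no mechanism or correction factor, so we will not rescale reads by coverage. Mismatches near the 3′ end may still cause losses, and we will repeat the checks if annealing is made stricter.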